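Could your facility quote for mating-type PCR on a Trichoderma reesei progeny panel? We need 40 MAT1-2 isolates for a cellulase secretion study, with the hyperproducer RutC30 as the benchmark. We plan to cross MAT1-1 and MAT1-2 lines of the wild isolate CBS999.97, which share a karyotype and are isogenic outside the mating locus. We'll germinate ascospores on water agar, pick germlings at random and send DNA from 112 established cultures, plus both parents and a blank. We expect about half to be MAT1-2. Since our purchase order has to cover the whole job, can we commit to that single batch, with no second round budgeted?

Should the mating types segregate evenly? They are alternatives at one locus, so meiosis should give equal numbers. What could skew the survivors? Crosses in this species can yield inviable or aneuploid spores when the parents differ by a chromosome rearrangement. These parents share a karyotype, which removes that concern. They are also isogenic elsewhere, so a linked harmful allele is unlikely.

Does RutC30 bring its rearrangements into this? No, it is only the benchmark and never enters the cross. Is female sterility a problem? That defect belongs to the QM6a lineage, while CBS999.97 is fertile.

Could the water agar act as a selection? It is nutrient poor, so it might favour spores that germinate readily. But I know of no reason for that to depend on mating type in an isogenic background. Picking is random, and the 112 are counted after establishment, so early losses do not shrink the panel. What about duplicate spores? Each ascus holds sixteen, including mitotic copies. Random picks from a pool of many asci should still be close to independent. An occasional mixed culture would show both PCR products and could be dropped.

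Is the margin large enough? I expect 56 MAT1-2 cultures from 112, with a standard deviation of about 5.3. Falling below 40 would take a shortfall of roughly three standard deviations. That happens about once in a thousand batches. What if five percent of samples give no usable call? I would still expect about 53, and the chance of falling short would stay below one percent. The two parents show that each allele can be detected, and the blank checks for contamination.

I find no convincing reason to expect a distorted ratio, and I am confident that the numbers suffice. You can commit to the single batch with no second round. The quote should cover 115 samples, comprising 112 progeny, both parents and the blank, each typed for both mating types.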